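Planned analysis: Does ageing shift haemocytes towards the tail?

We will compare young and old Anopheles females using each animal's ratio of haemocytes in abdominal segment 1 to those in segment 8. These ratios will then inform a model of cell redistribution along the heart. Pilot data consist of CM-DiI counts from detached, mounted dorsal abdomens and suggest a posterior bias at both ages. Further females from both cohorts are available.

The ratios will come from new counts in intact females. Detaching the abdomen damages flight muscle, which then takes up CM-DiI and hides segment 1 cells. Segment 8 is spared, so dissection alone could create a posterior bias.

We will cold-anaesthetise labelled females, position them dorsal side up with wings parted and thorax uncompressed, and promptly count both segments through the cuticle within fixed boundaries. We will check visibility at each age, since pigmentation and autofluorescence may differ. Pilot ratios will stay out of the model because no established correction exists.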